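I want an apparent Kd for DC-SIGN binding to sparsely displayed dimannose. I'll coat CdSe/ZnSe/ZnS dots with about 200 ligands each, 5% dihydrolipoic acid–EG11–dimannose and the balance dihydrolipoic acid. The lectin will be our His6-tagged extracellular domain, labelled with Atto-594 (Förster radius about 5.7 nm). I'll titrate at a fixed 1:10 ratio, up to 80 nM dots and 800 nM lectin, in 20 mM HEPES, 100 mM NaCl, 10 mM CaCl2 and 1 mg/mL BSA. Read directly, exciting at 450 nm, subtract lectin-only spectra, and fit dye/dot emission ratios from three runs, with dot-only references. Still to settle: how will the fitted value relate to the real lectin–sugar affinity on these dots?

The emission ratio reports lectin held near a dot, whatever holds it there. Random proximity is negligible: at 800 nM, molecules are roughly 130 nm apart, far beyond the 5.7 nm Förster radius.

Direct attachment is much more serious. Polyhistidine coordinates zinc on ZnS shells, and compact dihydrolipoic acid coatings leave that surface accessible. This is a standard way of assembling proteins on dots, with affinities roughly in the low nanomolar range. Here, 95% of the ligands are short, and about ten EG11 chains per dot will provide little shielding. The extracellular domain also forms tetramers bearing four tags. By comparison, individual dimannose contacts are weak, roughly in the high micromolar to millimolar range, and sparse display limits multivalent enhancement. Tag binding should therefore compete with or dominate sugar binding throughout this titration. BSA will not reliably block it, and neither lectin-only subtraction nor dot-only references will expose it.

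Separately, 10 mM calcium may aggregate these carboxylate-coated dots, further distorting the ratios.

The fit will most likely give a reproducible, deceptively small Kd that mainly reflects His6–surface binding, or simply titration of available sites, with no dependable conversion to sugar affinity. The tag should be removed, and the background ligand preferably replaced with a PEGylated or zwitterionic dihydrolipoic acid, which also improves calcium tolerance. Sugar-free dots should then give negligible transfer, and excess mannose should abolish the signal on dimannose dots. Only then can the fit be read as an apparent multivalent Kd, and binding may prove too weak to saturate at 800 nM.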